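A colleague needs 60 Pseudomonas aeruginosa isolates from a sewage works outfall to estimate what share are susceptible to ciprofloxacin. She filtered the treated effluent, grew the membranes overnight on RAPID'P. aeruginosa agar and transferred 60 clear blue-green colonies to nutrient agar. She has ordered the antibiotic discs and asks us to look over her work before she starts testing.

Picking by the advertised colour and moving straight to nutrient agar is customary, but her susceptibility figure would probably describe mostly other species. In effluent, purely blue or green colonies are usually something else, and most P. aeruginosa have a brown tinge. Nutrient agar also rescues organisms that grew on the membrane but cannot grow on the selective agar itself.

She should rebuild the collection from fresh membranes bearing 10–80 colonies, taking brown, blue, green and mixed shades. About two thirds of such picks should be right, so she needs 60 × 1.5 = 90.

Each pick goes directly onto RAPID'P. aeruginosa agar, up to eight per plate, for 21 ± 3 hours at 41.5 °C. She keeps whatever regrows in those colours. For twelve plates and one day, she should shed about a quarter of the picks and hardly any P. aeruginosa.

Around a tenth of the survivors may still be other species, so MALDI-TOF identification must precede disc testing. These proportions are only planning estimates, and her first batch should guide further picking.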